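Whatever you apply to a living system in order to measure it may also change it, and then your controls are treated samples too. Take a misshapen fission yeast mutant. Add Lifeact-GFP to see its actin, and the label itself can partly repair the shape, probably by altering actin dynamics. A helpful supplement may then have little left to fix.

Or take fat cells migrating through a fly pupa. Label their actin with Utrophin-GFP and they slow down, probably because the actin becomes too stable. You get clear movies of an altered speed. In each case, you find out by leaving the label off.

Now let's visit a cardiac lab.

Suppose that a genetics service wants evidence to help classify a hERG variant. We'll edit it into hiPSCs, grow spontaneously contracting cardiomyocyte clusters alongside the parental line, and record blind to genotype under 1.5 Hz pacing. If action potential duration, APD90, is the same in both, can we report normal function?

What touches the working system in both groups? The pacing does. It is our label, and a matching control won't undo its influence. As with the yeast, a real effect could disappear, though for a different reason. Faster hERG closing leaves less outward current late in diastole, so natural beats start from a more depolarised voltage. A stimulus gets in ahead of that drift, which is probably why pacing can hide an APD difference. It doesn't always, but we might give the service false comfort.

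So record a couple of minutes before stimulating, with no holding current. Give spontaneous APD90 equal standing with paced APD90, correcting for two tests. Measure take-off potential and upstroke velocity, and check whether cycle length explains any difference. Then pace around 1 Hz, lower if you can, because speeding up loses the very clusters with the longest action potentials.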